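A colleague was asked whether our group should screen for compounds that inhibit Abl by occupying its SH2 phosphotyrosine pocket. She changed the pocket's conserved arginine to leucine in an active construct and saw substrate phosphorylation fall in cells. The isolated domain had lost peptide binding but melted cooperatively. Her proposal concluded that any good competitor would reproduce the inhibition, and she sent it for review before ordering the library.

The purchase should wait, because the mutant may do something a competitor would not. Abl's SH2 domain stimulates the kinase through direct contact, and an arginine substitution can alter the contact surface while the domain still melts normally. If that caused the inhibition, the screen could deliver excellent binders that leave Abl active. The precedent is only one substitution in Fes, so she needs to check her own protein.

She should collect assigned ¹H-¹⁵N HSQC spectra of the ¹⁵N-labelled wild-type and leucine domains, both ligand-free and under identical conditions. Each peak's displacement is Δδ = √[ΔδH² + (0.14 × ΔδN)²]. Taking the nearly stationary peaks as background, she should mark those about two standard deviations higher, plus any that disappear, on the active Abl structure. The autoinhibited structure would show the wrong contact.

Changes restricted to the pocket would support her proposal. Changes on the kinase-facing surface would leave it unproven, though not refuted. In that case, she should look for a substitution that spares the surface and repeat the cell assay before ordering.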